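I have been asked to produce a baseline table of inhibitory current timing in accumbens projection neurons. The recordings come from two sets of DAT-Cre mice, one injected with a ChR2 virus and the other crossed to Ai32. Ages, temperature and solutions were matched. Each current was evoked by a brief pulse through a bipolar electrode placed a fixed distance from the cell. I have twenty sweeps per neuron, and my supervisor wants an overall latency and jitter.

Most people would pool the cells, and I think that is right. I would separate them if light had triggered the currents, because reporter-expressed ChR2 can bring axons to threshold later, shifting latency while jitter stays similar. But these axons were fired by an electrode, so the opsin's charging time never enters the measurement. I will measure stimulus-to-onset time on each sweep, calculate every cell's mean and standard deviation, make my usual check that the cohorts agree, and report pooled values with no correction for expression route.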